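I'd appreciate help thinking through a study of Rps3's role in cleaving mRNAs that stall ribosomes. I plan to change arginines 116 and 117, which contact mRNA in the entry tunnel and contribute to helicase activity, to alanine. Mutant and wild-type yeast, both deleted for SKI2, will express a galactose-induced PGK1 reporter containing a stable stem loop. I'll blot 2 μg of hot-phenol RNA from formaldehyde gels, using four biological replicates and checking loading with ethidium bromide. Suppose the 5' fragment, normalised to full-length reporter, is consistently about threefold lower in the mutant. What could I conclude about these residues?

Without Ski2, the cytoplasmic exosome clears the 5' cleavage fragment poorly, so its abundance is a reasonable measure of cleavage. Normalising to full-length reporter largely accounts for differences in induction and loading.

One concern is that these arginines help unwind RNA, and the stall is itself an RNA structure. The mutation might therefore change how often ribosomes stall, leaving the response to stalling intact. To explain a threefold loss of fragment that way, however, mutant ribosomes would have to pass through the hairpin considerably more easily. Weakening the helicase should do the opposite, or change little if the hairpin already stops most wild-type ribosomes. Impaired unwinding thus predicts similar or greater cleavage and is an unlikely explanation for the decrease.

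A second possibility is reduced ribosome traffic. No-go cleavage is promoted by collisions, and entry-tunnel residues also participate in initiation, so sparser loading could lower cleavage. A durable block should still collect a queue after a modest fall in initiation, so a threefold effect would probably require a substantial translation defect. Near-normal growth and polysome profiles would make this unlikely, whereas a marked defect would favour an indirect contribution.

The supported conclusion is that R116 and R117, individually or together, are needed for efficient no-go cleavage of this reporter, with the mutant accumulating about a third as much product per intact transcript. This fits a role for entry-tunnel contacts in making stalled ribosomes competent for cleavage. It does not show that Rps3 is the nuclease or that its helicase activity is the relevant function, and a steady-state ratio is not an exact cleavage rate. A CGA-repeat reporter would extend the finding to other kinds of stall, but the stem-loop result stands without it.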